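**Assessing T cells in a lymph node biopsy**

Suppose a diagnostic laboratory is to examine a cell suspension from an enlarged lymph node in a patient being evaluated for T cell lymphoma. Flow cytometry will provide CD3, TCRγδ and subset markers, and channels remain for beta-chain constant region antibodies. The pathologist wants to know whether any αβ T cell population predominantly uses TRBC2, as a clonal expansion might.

Both constant regions should be stained in one tube. TRBC1 alone sometimes produces spurious dim subsets, even without T cell cancer, and dual staining resolves them. Some tumors also stain for neither chain. Inferring TRBC2 from absent TRBC1 is therefore a fallback only for healthy cells with two clean peaks.

The anti-TRBC2 clone matters as well. On indirectly stained healthy cells, SAM.2 detects fewer positives than JX1.1. Findings vary among laboratories, and this ranking is not established in patient material, so local validation is necessary.

Pair the candidate with JOVI.1, confirming that the panel preserves the JOVI.1 signal and that any secondaries are specific to their primaries. Gate viable CD3+TCRγδ− singlets from several healthy donors. Select the reagent giving two distinct clusters with few cells outside them, then validate it on node suspensions.

For the biopsy, retain double negatives in the denominator. Normalizing to single positives leaves bias and could conceal a tumor population. Call a population TRBC2+ only when it stains positively in the validated dual assay.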